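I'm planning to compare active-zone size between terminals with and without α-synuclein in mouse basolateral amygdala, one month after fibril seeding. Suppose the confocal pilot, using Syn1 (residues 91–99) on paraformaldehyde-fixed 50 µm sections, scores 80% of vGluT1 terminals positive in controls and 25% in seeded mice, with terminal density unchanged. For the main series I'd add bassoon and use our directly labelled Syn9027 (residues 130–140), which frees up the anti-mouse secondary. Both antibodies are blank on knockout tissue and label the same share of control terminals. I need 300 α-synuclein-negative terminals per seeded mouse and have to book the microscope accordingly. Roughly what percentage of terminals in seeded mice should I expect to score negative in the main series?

The pilot leaves 20% of vGluT1 terminals negative in controls and 75% negative after seeding. Carrying that figure over would mean imaging about 400 terminals per mouse. Terminal density is unchanged, so loss of terminals does not readily explain the difference.

Syn1 staining, however, reports whether residues 91–99 are accessible in fixed tissue. That stretch lies at the edge of the fibril core and can become buried on aggregation. A terminal could therefore turn negative either because its α-synuclein has left or because the protein has assembled in place. Residues 130–140 lie in the flexible tail that projects from fibrils, so Syn9027 should still label terminals of the second kind.

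The knockout result establishes specificity, and the agreement in controls argues against a sensitivity problem from direct labelling. Neither tests recognition of aggregated protein, which is the relevant difference in seeded mice. Antibody penetration into 50 µm sections should be broadly similar between groups. C-terminal truncation or nearby serine 129 phosphorylation could weaken Syn9027 staining, but aggregates would probably retain enough intact, recognisable tails to be seen.

Real depletion remains plausible, because inclusions in axons and cell bodies can draw protein away from boutons. The pilot cannot separate that from masking, however, and a terminal needs to retain only a detectable amount to score positive with the tail antibody. The additional 55 percentage points are therefore not a dependable supply of negatives. The dependable part is the roughly 20% that lack detectable protein even in controls, and those may be a different terminal population, which matters when interpreting active-zone size.

I would expect roughly 30% of terminals to score negative with Syn9027, and would book for the 20% baseline, which means about 1,500 terminals per seeded mouse. Before the full series, I would co-stain one spare seeded section with both antibodies to see how many Syn1-negative terminals retain the tail signal. I am moderately confident that the yield will be well below 75%, although the exact figure is a reasoned estimate.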